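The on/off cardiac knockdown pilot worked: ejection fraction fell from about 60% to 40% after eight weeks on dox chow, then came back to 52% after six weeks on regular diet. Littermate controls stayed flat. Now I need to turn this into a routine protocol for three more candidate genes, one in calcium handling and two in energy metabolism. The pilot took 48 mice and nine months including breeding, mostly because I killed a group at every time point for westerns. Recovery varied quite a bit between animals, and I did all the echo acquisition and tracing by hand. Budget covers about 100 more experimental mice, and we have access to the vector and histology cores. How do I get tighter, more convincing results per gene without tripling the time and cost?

Skip breeding by having the core package Tet-regulated miR-E hairpins in AAV9 with troponin T-driven rtTA. Screen hairpins in cells, then use ten mice to check knockdown, leak and reversal, starting around 5 × 10^11 genomes each. Reserve transgenics for inadequate knockdown.

Run all three genes together, with 24 mice each across two hairpins and 18 shared neutral-hairpin controls, all on dox. Follow animals by serial echo, taking six per group at peak knockdown and the rest at completion. Allow about six months.

Dox inhibits mitochondrial translation, so if your metabolic targets are mitochondrial, recovery could reflect drug removal despite flat controls. This may not apply everywhere, so check: co-inject eight of each 24 with shRNA-resistant cDNA, titrated to near-normal expression, and the rest with empty vector. Compare them before withdrawing dox.

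For tighter recovery data, use the lowest effective dox dose, change cages at withdrawal, and extend washout to eight weeks. Keep mice at 37°C with matched heart rates, and trace blinded with semiautomated software. Terminal westerns and core fibrosis staining will help distinguish lingering knockdown from permanent damage.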